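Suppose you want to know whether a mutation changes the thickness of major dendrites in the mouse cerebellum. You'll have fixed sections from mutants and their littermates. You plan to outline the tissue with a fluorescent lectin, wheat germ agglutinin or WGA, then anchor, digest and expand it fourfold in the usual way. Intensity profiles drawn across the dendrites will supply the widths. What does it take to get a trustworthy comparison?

A width is the distance between two edges, so everything rests on seeing those edges in the gel. You might expect a strong stain to remain strong enough. But you are spreading it through 64 times the volume, and on top of that, conventional anchoring keeps WGA signal poorly in mouse brain. Faint edges give unreliable widths, however many animals you measure.

The brighter route is to use biotinylated WGA and, before casting the gel, bind streptavidin acrylamide to it. That reagent carries its own anchors. Keep free biotin away, then anchor, gel and digest normally. Only afterward do you add a biotin-coupled dye, wash and expand.

Laboratories differ in their results, and the evidence that major dendrites can be traced this way is limited. So take three consecutive sections and prepare one conventionally, one with streptavidin, and one with streptavidin but no lectin. Hold the microscope settings constant and try drawing your profiles. If the conventional edges are measurable, carry on. If they are too faint, and streptavidin gives usable edges clearly brighter than both other sections, adopt it for both genotypes.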